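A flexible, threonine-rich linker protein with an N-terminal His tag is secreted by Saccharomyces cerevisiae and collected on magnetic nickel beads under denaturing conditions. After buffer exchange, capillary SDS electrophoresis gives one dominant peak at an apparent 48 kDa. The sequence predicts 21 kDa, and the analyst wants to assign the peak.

Migration in SDS reflects attached sugar as well as chain length. Schematically, apparent mass equals intact mass, minus peptide lost to proteases, plus slowing from O-glycans and disorder. The last term can exceed the loss, so a late peak can be a fragment.

Likewise, bead capture can reflect either the tag or, probably, native histidine clusters, which need no folding. Neither observation therefore establishes length.

Edman-sequence the corresponding gel band and probe it with anti-His. Assign the peak as full length only with evidence for both ends.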